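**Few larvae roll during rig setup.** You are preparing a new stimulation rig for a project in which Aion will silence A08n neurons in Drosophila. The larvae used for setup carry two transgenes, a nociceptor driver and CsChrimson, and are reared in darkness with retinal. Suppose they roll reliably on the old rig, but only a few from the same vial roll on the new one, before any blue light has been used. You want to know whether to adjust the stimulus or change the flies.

Adjust the stimulus. Weak responses ahead of blue light do point to the flies when A08n expresses trafficking-enhanced Aion from 20×UAS. That expression level impairs nociceptive behaviour before activation, on the evidence of one behavioural readout, and is the reason for choosing 5×UAS in silencing crosses.

Your setup larvae, however, carry only the nociceptor driver and CsChrimson. They make no Aion, so there is no Aion channel to conduct in the dark, no Aion fusion protein to stress the cells and none for stray light to open. Their good response on the old rig also shows that they are able to roll.

Treat this as an ordinary light-delivery fault. Put a power meter where the larvae sit and measure the irradiance of the CsChrimson stimulus on both rigs. Compare the LED wavelength and pulse length, and check that the beam covers the whole arena. Correct the drive current, distance or alignment until the new rig delivers the same stimulus as the old one, and carry on with the same larvae.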